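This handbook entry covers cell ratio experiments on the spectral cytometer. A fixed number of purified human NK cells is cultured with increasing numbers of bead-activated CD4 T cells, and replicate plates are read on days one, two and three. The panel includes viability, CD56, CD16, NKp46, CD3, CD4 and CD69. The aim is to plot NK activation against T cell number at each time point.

Label the NK cells before assembling the plates, and build every curve from the labelled population. NK cells can gain CD3 from activated neighbours and become dimly CD4-positive. Spectral unmixing cannot remove a signal that is really on the cell. A gate excluding these markers may therefore lose a different share at each ratio and time, changing the curve's shape.

1. Confirm the purity of the NK stock. Any T cells present now will later fall inside the dye gate.
2. Treat the stock with 5 µM CFSE for 10–15 minutes at room temperature, quench, and wash thoroughly. Washing keeps free dye away from the T cells.
3. Seed every ratio, including NK cells alone, from this stock so that all points share a starting population.
4. Prepare unlabelled T-only and NK-only wells for each day. The first define background, and the second expose effects of labelling.
5. Record a CFSE reference for unmixing and omit FITC antibodies, because the spectra overlap heavily.
6. Resuspend in EDTA buffer and pipette before staining, since attached cells would register as one event.
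7. Gate live singlets and then CFSE-positive cells, without removing CD3-positive or CD4-dim events. This preserves the denominator. Use CD56 as confirmation only, because some T cells express it.
8. Examine labelled CD3-positive events. NK markers, single-cell scatter and low CD4 support NK identity, whereas wide pulses with full T cell brightness suggest pairs.
9. Recheck the boundary daily, because division dilutes CFSE. Almost no T-only events should cross it.
10. Log the fraction f that a conventional gate would exclude for each donor, ratio and day. That gate's CD69 error is f × [P(retained) − P(excluded)], where P is the percentage positive.

Always complete the last step. Few donors have been examined, the CD69 bias is inferred, and the overnight loss needs establishing in our own cultures.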